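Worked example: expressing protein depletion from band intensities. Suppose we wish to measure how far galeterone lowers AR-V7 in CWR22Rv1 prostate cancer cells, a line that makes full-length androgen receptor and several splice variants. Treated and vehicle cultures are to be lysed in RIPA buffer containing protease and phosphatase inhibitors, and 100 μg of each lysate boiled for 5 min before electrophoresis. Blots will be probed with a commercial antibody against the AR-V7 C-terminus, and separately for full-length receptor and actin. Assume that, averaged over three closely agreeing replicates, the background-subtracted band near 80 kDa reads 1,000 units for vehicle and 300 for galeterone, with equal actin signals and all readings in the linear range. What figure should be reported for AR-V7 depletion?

The calculation requires that the band represent AR-V7 and that its intensity track the amount of protein. Since CWR22Rv1 cells make several truncated receptors of similar size, a contribution from other variants is worth considering. An N-terminal antibody would pool them, but this antibody recognises the distinctive AR-V7 C-terminus, which full-length receptor and its cleavage products lack. Cross-reacting material would have to supply a substantial part of the band to matter: a constant 50 units, for example, would move the answer by only about four percentage points.

The drug could also shift receptor into material left behind during lysis. However, RIPA generally extracts this receptor well, and nothing given suggests a large treatment-dependent loss to the pellet. Background has been subtracted, the signals are linear, and equal actin makes the loading correction one.

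The fraction remaining is therefore 300/1,000, or 0.30, and depletion is (1 − 0.30) × 100. The figure to report is a 70% reduction in actin-normalised AR-V7 relative to vehicle, meaning that 30% remains, at the dose and time tested.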